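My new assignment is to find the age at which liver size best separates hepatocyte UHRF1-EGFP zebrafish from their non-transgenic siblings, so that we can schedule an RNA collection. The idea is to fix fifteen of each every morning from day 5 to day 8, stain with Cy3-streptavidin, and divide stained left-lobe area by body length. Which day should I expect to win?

Before guessing, I should ask what makes the organ visible. It's a product of the very cells we're disturbing, and as cells lose their normal character, they can lose the badge by which we know them. Something similar in pattern occurs in mouse microglia, the brain's immune cells. When they develop without a certain actin regulator, a subset loses much of its usual identifying protein, for reasons still unknown, and risks being left uncounted.

For us the badge is endogenous biotin. I'd expect day 7 or 8 to win handsomely, since UHRF1 livers lose streptavidin staining by day 7 and sibling livers do not. We'd then label our RNA "peak shrinkage" on the strength of a staining change.

A single stain can't rank these days by size difference. The transgenic livers remain visible in green, so I'll collect EGFP images daily as well. On day 5, with both signals present, I'll outline each transgenic lobe twice, once per channel. If the discrepancy is small beside the differences we care about, I'll choose the day using EGFP for transgenics and streptavidin for siblings, with anatomical spot checks on older fish. Staining loss gets its own column.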